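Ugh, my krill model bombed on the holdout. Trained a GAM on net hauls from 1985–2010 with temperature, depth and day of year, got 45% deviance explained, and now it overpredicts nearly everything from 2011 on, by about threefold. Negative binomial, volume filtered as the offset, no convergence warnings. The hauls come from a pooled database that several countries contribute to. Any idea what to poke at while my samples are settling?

My first bet is a change in who supplied the hauls, and with it the gear or reporting. Plot observed over predicted catch by year, split by country and net type. If the drop belongs to particular contributors, check mesh, mouth size, tow depth and day versus night sampling, since krill dodge nets and migrate vertically. Check too that counts and volumes mean the same thing throughout, especially whether subsamples were scaled up and empty hauls were always recorded. Fix any conversions, then add gear, time of day and a contributor random effect.

Next, map the hauls before and after 2011. Your model has no location term, so a move from rich shelf edges to poorer water could do this. Add a spatial smooth, and check that the new temperatures and depths fall within the training range.

If the drop persists for the same programme, net and area, a real decline or run of poor recruitment becomes plausible. Compare with acoustic surveys and add a year effect. If old and new methods never overlap, you can't separate gear from decline, so stick to a consistent subset.

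Before any of that, predict the training hauls with your holdout code and compare totals. In mgcv, an offset supplied as an argument is ignored by predict, so put offset(log(volume)) in the formula.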